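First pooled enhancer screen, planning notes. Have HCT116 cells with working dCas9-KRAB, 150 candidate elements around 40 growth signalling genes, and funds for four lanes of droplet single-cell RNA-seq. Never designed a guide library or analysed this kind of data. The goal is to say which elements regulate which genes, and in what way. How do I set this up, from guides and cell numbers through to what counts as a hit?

I'd use about 900 guides at moderate multiplicity and test each element against genes within 1 Mb.

1. Design five guides per element near the HCT116 accessibility summit, filtering for specificity with GuideScan2. Add two promoter guides per gene and about 70 negative controls, split between non-targeting guides and inactive regions.

2. Choose the chemistry before cloning. CROP-seq with 10x 3′ and guide enrichment PCR is well established and also gives some information on poly(A) site use. Choose 5′ with direct guide capture if alternative promoters matter more.

3. Clone the oligo pool with at least 500 colonies per guide, and sequence it to check evenness.

4. Confirm by qPCR that a few promoter guides give at least 70% knockdown. Then transduce for about five guides per cell, select, maintain 1,000 cells per guide and harvest at seven days, before growth effects deplete your best hits.

5. Recover 10,000 to 15,000 cells per lane. After filtering, expect roughly 200 cells per guide and 1,000 per element, enough for changes of around 20% in well-expressed genes. Aim for 30,000 reads per cell, and keep the cDNA for targeted enrichment of weaker genes.

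6. Run Cell Ranger, then SCEPTRE, accounting for lane, depth and guides per cell. Check that negative controls give calibrated p-values. Call hits at 10% FDR, with at least two guides agreeing, and label underpowered negatives as inconclusive.

7. Describe each hit by direction and size. Flag elements within about 2 kb of the promoter or inside the target, where KRAB can repress directly. Distant responses are probably downstream signalling.

8. For genes with alternative 3′UTRs, examine transcript ends even where gene counts are flat, since an enhancer can favour cleavage at a weak proximal poly(A) site with little change in total mRNA. Pool cells by guide and compare the proximal share of counts with controls. How often enhancers do this is unclear, so keep it a secondary analysis and confirm shifts by RT-qPCR for long versus total transcript.

Validate your best hits with individual guides, then delete a few. If most of your 40 genes are weakly expressed in existing HCT116 data, use TAP-seq from the outset, trading transcriptome coverage for sensitivity.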